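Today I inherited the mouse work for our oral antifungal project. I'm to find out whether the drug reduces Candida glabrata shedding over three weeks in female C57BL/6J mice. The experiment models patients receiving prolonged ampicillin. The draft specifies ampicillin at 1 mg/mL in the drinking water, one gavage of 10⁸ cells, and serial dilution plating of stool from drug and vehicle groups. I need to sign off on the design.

Would ampicillin undermine the answer? It would if we needed undisturbed gut bacteria. Then I'd pilot plain water and plate sensitively, since low-level, three-week carriage is known from just one facility and other labs see clearance.

But the patients we're modeling take ampicillin, so the disturbed community belongs in the experiment. I'll keep the draft. Both groups get the same water, and I'll confirm colonization in our own mice before dosing. Then I'll plate dilutions as usual and compare log CFU/g and the fraction positive between drug and vehicle.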